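A hasty observer would call a fly's flight-muscle nerves healthy because their branches remain long. Yet the usual stain shows membrane, and in ageing mutants branches can grow while their terminals lose synaptic proteins. Only staining those proteins reveals the loss.

Algae kept in darkness mislead similarly. Their fluorescence ratio can look healthy after photosynthetic electron transport becomes undetectable, because it reports potential efficiency without testing sustained work under light. Each reading survives the failure that matters.

**Exercise.**

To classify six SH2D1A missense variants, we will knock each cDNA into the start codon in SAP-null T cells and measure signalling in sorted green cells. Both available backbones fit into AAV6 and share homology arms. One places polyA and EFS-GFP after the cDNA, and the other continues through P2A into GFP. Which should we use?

**Solution.** Selection relies on a visible sign, which will overstate success if it can persist independently of the goal. Separately driven GFP resembles the membrane stain or the algal ratio: it can shine without SAP. Harmless variants could then be classified as damaging. Here, however, we can redesign the sign itself.

Choose the second backbone. At this locus, the first can give roughly 50% green cells yet essentially no SAP, polyA notwithstanding, perhaps because EFS suppresses the native promoter. The P2A design gives normal expression. Omit each cDNA's stop codon, include no internal promoter, and confirm with wild-type cDNA that SAP staining matches GFP before comparing variants.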